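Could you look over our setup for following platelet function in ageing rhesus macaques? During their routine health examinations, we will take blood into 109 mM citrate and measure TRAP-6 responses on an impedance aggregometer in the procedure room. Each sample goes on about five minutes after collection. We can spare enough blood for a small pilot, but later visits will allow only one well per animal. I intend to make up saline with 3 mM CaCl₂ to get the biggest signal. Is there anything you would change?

Make plain 154 mM NaCl your provisional choice. In citrated human blood, calcium helps after a 30-minute rest, but at five minutes it gives only about 70% of its eventual TRAP response. Saline alone needs no such wait and seems to come out ahead.

The human evidence is thin and may not transfer to macaques. Use your pilot to run both diluents side by side on each animal's blood at five and 30 minutes. Calculate the mean within-animal difference and its confidence interval at each time, choose using the five-minute result, and keep that delay at every visit.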